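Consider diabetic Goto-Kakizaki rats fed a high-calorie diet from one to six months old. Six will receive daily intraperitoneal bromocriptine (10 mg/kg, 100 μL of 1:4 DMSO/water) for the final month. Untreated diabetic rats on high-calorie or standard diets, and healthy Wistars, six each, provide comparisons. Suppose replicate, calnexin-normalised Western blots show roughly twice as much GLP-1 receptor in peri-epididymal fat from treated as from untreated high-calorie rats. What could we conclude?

Let's imagine that we credit bromocriptine and turn out to be wrong, despite tidy replicates and even calnexin bands. What could we have missed? Only the treated rats were injected, so DMSO and daily needling travel with the drug, and epididymal fat sits in the cavity being injected. But 100 μL of a 1:4 mixture contains about 20 μL of DMSO, roughly 0.05 mL/kg in a 400 g rat. That small dose is quickly diluted and absorbed. It would have to double a receptor's abundance across a large fat pad, which is unlikely beside a substantial dose of an active dopamine agonist.

Could the drug itself irritate the fat? We are putting roughly 4 mg into 100 μL, and bromocriptine dissolves poorly in water, so some may deposit locally. To explain a doubling, those deposits would have to change the cellular makeup of the sampled tissue considerably. That is less likely than a drug response, and we can look for deposits and inflammation at dissection.

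Then we reach the band itself, which calnexin cannot authenticate. GLP-1 receptor is scarce in fat, and antibodies against it vary notoriously in specificity. This is the likeliest way for us to be reproducibly wrong if the antibody is unvalidated, so we want evidence that it distinguishes receptor-positive from receptor-negative material. Nothing in the result itself suggests that it has failed.

With that antibody validation, we can conclude that the treatment roughly doubled GLP-1 receptor protein relative to calnexin in this depot of high-calorie diabetic rats, most probably through bromocriptine. A vehicle-injected group would tighten the attribution but is unlikely to reverse it. We have not shown a direct action on adipocytes or stronger GLP-1 signalling, since the increase could follow changes in food intake, prolactin or metabolism, and could lie in vascular or stromal cells.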